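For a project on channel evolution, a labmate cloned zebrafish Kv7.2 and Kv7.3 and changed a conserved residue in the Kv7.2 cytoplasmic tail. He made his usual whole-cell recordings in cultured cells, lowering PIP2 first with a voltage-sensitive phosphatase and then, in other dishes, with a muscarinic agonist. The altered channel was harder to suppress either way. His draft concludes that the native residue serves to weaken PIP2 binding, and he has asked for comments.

My comment was that the opposite remains possible. Both tests could be fooled by one change, slower movement of PIP2 on and off the channel. For now, he can claim only reduced sensitivity to depletion. He should record fully activated current density for both fish channels, with and without PIP5K, and check surface expression. If extra PIP2 erases a basal deficit in a normally expressed mutant, the substitution lowered apparent affinity, however leisurely its decay or recovery. Such discordance rests on one residue and may not extend to fish, so diC8-PIP2 titration should follow.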